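Dear student,

Living cells react to what we do to them, and we easily mistake the reaction for their nature. Lift cells with trypsin, and a sensor for their signalling protein TC10 sinks from nearly full activity to baseline. Nobody knows which effect of trypsin does it, but you would wrongly think that the sensor had been off all along.

Likewise, pressing a recording pipette onto a cultured neuron starts a calcium wave that makes some nearby cells more excitable for minutes. Record at once, and you credit them with liveliness that you supplied. Now to your plan.

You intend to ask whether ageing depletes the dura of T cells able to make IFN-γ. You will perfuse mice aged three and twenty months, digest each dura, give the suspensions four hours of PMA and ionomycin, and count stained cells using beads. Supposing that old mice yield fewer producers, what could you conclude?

You would be judging cells just after dislodging them, when their behaviour may owe much to the upheaval. Your collagenase stands where the trypsin and pipette stood, although the cost here is survival, probably because digested cells bear stimulation badly. Both counts could run low. If old cells happen to be frailer, you would mistake death in the tube for depletion in the mouse.

Waiting solves the neuron problem, but I know of no tested rest period for yours. Please stimulate each dura intact and only then digest it. This reportedly preserves viability much better, though the evidence is one laboratory's unquantified observation. Allow four hours at 37°C in 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, followed by 30 minutes in collagenase D and DNase I. Begin by comparing live CD4+ counts from both orders at both ages.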